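"It still binds, so binding is unharmed" would be the wrong reading of an Alix mutant. This protein's fragment grips its partner Gag at two sites. A mutation can break one grip while the other keeps the pair together in a pull-down test.

I also read about counting embryos stuck in the worm's fertilization pouch. A knockdown can look normal in crawling animals yet often fail in immobilized ones, possibly because movement helps to empty a weak pouch. Neither test asks what produced the apparent success.

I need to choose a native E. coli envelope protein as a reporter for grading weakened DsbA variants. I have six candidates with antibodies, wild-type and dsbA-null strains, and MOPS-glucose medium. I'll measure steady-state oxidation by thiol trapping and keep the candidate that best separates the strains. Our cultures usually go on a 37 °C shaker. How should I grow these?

My readout is also an end state, and an end state survives the loss of one contributor if another keeps up. For disulfides, the second grip is known to depend on oxygen: some substrates oxidize in aerated cells without DsbA, probably directly through air. OmpA does so with a half-time near five minutes, easily outrunning growth. Even with identical shaking, I would understate dependence and might reject a good reporter.

I can't delete oxygen like a binding site, but I can restrict it, much as one restrains the worm. Both strains will go into 15 mL screw-cap tubes, thinly inoculated, filled completely and sealed, with an aerated pair alongside. I'll follow growth in spares and acid-trap immediately on opening, by OD600 0.4. Then I'll rank candidates within each oxygen condition, after checking that the mutant's OmpA loses much more label in the tubes.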